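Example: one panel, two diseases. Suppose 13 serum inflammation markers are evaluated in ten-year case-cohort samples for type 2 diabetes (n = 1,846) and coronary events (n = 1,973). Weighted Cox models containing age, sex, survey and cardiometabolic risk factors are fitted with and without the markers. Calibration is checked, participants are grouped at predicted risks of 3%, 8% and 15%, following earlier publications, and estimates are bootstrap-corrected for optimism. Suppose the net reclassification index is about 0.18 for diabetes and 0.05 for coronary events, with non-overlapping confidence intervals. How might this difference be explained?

I start by asking what differs between these two analyses besides the information in the markers. The panel, horizon and modelling are shared, but each disease has its own risk distribution and its own fit to the reference model.

The cut-offs could matter, because the index only counts people who cross a boundary, and identical boundaries do not guarantee that this dependence cancels. If nearly everyone's coronary risk lay below 3% or above 15%, even useful markers would move few people. To create a more than threefold gap, though, the two distributions would have to sit very differently against those boundaries. In a general middle-aged population, both ten-year risks are roughly several percent and spread widely with age and risk factors, so 3%, 8% and 15% should cut through well-populated ranges for both. Other cut-offs would change the numbers, but I doubt they would erase the ordering. Weighting and the calibration checks also make a misplaced risk scale unlikely.

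The reference model is the more substantial difference. Age, sex, smoking, blood pressure and lipids already capture much of coronary risk, including much that inflammation markers would otherwise signal. For diabetes, such markers can report adipose dysfunction and insulin resistance that body mass index captures only crudely. If glucose and HbA1c are absent from the reference model, there is still more room to improve. That is part of the explanation, since added value is always relative to what is already known.

My reading is that the panel really does add more predictive information for diabetes than for coronary events, beyond these particular risk factors. I would report the event and non-event components, since 0.18 does not mean that 18% of participants were better classified, and I would expect the AUC gains to rank the same way. The result does not show that inflammation is less important in causing coronary disease.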